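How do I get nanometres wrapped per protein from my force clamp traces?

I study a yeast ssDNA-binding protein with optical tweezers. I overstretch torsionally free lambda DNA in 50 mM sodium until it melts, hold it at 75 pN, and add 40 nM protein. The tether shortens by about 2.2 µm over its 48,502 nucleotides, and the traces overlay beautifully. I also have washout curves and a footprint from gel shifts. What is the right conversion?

Best answer: Hold off on converting, because you could get that shortening with no wrapping at all. After melting, the complementary strand usually stays attached, peeled and slack. If your protein couples it to the taut strand, each carries half the force and stretches less.

First, calculate that effect with the extensible freely jointed chain:

x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S).

Fit bare ssDNA in your buffer. Typical values at your salt are contour length L = 0.565 nm/nt, persistence length p = 0.72 nm and stretch modulus S = 800 pN, with kT = 4.11 pN·nm.

Second, compare. Complete coupling predicts x(75) − x(37.5), or about 0.048 nm/nt. You have 0.045, so coupling is the leading explanation. Even a smaller signal could be partial coupling, and neither should become a length per protein.

Third, and most important, repeat on a true single strand at the same force and in the same buffer. Attach both beads to one strand, digest the other with an exonuclease, and confirm that the bare tether follows the model. If most of the shortening vanishes, it needed the second strand.

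Fourth, make sure a smaller signal isn't just less binding. Get koff from washout and kon = (kobs − koff)/c from the observed binding rate at concentration c. Occupancy is c/(c + koff/kon). If binding is irreversible, an oligomerization-deficient mutant helps, and also tests whether coupling needs oligomers. Your duplex traces may still give useful kinetics, but matching rates won't validate their amplitudes.

Finally, infer conformation from the single strand at several forces, since tension suppresses compaction. Equilibrate at high force and fit a rapid release to separate L from p. Below about 10 pN, allow for lengthening as secondary structure is disrupted.

This evidence for coupling is indirect, and your protein may not bridge strands, so run the comparison before claiming either mechanism.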